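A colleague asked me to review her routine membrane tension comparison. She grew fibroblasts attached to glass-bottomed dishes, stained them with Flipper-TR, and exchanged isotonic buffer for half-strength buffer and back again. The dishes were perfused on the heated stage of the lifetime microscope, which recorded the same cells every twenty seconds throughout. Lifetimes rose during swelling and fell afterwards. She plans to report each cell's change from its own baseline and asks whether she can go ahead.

A hasty summary that averaged all frames after the exchange would blend the peak with recovery and understate the response. Her time series lets her avoid that easily.

Recovery becomes a more serious problem when it happens before imaging starts, as with cells that must be collected from a device, carried to a microscope or left to settle. In those cases, staining alive and promptly fixing in paraformaldehyde can preserve a difference that would otherwise be missed. Her attached cells, however, were recorded on the stage throughout the stimulus. Nothing happened during an unobserved transfer, and fixation would only cost her the ability to follow each cell. She should proceed with the ordinary live analysis.

1. She should select the plasma membrane in each frame, excluding internal signal and checking that swelling has not shifted the focus.

2. She should confirm that each region has enough photons for a stable fit, pooling neighbouring frames consistently if necessary.

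3. She should fit I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2), accounting for the instrument response, and follow the component with most photons, normally the longer one.

4. She should subtract each cell's mean baseline lifetime and plot the difference against time. For a single summary value, she should use the same early window after the exchange in every dish.

5. She should look through the lifetime maps for local changes and check that the baseline is steady. An exchange with isotonic buffer alone will show whether flow or repeated illumination contributes.

6. She should summarize cells within each dish and estimate uncertainty across independent preparations, since frames from one cell are not separate replicates.

She can then report a reversible lifetime increase consistent with higher membrane tension during swelling, noting that the probe also responds to lipid composition. Her design suits the question, and her planned comparison can go ahead.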